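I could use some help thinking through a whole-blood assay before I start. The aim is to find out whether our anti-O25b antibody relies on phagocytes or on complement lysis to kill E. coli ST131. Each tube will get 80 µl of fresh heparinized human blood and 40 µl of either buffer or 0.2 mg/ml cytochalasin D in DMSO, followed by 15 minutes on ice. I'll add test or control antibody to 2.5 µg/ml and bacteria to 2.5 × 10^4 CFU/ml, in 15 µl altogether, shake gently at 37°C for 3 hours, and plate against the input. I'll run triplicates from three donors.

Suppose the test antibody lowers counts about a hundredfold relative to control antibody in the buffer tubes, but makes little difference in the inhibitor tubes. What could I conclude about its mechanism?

I'll work out what is in each tube first. The total is 135 µl, so 40 µl of inhibitor gives about 59 µg/ml cytochalasin D, roughly 120 µM, against the 10 to 20 µM usually sufficient. I'd wonder whether that much harms phagocytes or complement. Dead phagocytes would still be non-phagocytosing ones, though, and an actin inhibitor has little reason to block complement directly.

The solvent is a much larger problem. As written, DMSO makes up 30% of the tube, about 4 M, and 33% during preincubation, whereas cell assays usually stay below 0.5 to 1%. The buffer tubes have none. At 30%, I'd expect damaged leukocytes, hemolysis and seriously impaired complement. E. coli growth also largely stops at roughly 10%, so the bacteria will probably stall or die with either antibody. Both killing routes and the comparison baseline are compromised for the full three hours, so the antibody effect could vanish whichever mechanism it uses.

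I could conclude that the antibody reduces counts in whole blood, with net killing if they fall below input, but nothing about phagocytes versus lysis. I'd dilute a concentrated stock, say 10 mM, into buffer so that the 40 µl delivers 10 to 20 µM final and 0.1 to 0.2% DMSO, and use matched vehicle controls. I'd also test cell-free plasma from the same donors, with and without heat inactivation. Losing the effect with cytochalasin but not vehicle, with no killing in active plasma, would then support phagocytosis, possibly aided by complement opsonization.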